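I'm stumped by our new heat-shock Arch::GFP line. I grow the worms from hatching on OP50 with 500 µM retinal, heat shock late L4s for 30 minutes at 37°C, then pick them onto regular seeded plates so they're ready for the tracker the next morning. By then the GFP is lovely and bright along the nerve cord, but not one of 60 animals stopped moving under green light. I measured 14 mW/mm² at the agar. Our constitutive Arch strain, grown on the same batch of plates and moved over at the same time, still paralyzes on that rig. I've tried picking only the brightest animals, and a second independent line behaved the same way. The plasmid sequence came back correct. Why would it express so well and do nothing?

Most likely your Arch has no retinal bound. It takes about 12 hours to build up after heat shock, while free retinal seems to run out within hours on plain plates, and GFP glows regardless. The constitutive strain loaded its Arch before the move, and bound retinal lasts a day or more.

1. Recover heat-shocked worms on fresh 500 µM retinal plates in the dark and test at 12 to 24 hours. If tracking needs plain plates, transfer at 24 hours, once Arch has loaded, or pilot an earlier move.
2. Run plain-plate siblings alongside. Paralysis only in the retinal group confirms it.
3. If you still have bright animals, give them three or four hours on retinal and retest, as existing Arch can often be rescued.

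If they still move, check whether the GFP is at neuronal membranes, since heat-shock promoters express broadly, and try 33°C for an hour to ease folding.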